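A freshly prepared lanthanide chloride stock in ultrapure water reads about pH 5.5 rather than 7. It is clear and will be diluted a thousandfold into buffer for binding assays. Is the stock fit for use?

Yes, the stock is fit for use, and pH 5.5 is what you should expect. Ultrapure water falls to about that value just by absorbing carbon dioxide from the air, and hydrated lanthanide ions are themselves weak acids. The mild acidity helps keep the metal dissolved, so do not adjust it to 7, because adding base can precipitate hydroxide or carbonate. After a thousandfold dilution, it will not measurably shift the pH of an ordinary 20 to 50 mM buffer.

A few other things matter more for the binding assays:

- Use a weakly coordinating buffer such as MES, MOPS or HEPES, ideally at pH 6 to 7. Phosphate precipitates lanthanides, while citrate and EDTA compete for them.
- Make intermediate dilutions fresh in water or about 0.1 mM HCl, since dilute metal is easily lost to tube walls at neutral pH.
- If you need accurate affinities or stoichiometries, standardize the stock by ICP-OES or by EDTA titration with xylenol orange. The chlorides are hygroscopic, so weighing tends to overestimate the concentration.

Stored tightly capped in polypropylene, the stock should keep for months. Replace it if it develops a haze or sediment.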